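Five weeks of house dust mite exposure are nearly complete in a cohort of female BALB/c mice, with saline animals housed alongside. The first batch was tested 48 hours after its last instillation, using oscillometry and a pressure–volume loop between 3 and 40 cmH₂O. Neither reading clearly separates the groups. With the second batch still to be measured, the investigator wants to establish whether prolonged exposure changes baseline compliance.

The size of the compliance deficit in these mice depends on the maneuver. Expect approximately 3% with oscillometry, 6% with a partial loop, and 35% with a full-range loop that begins from gas-free lungs.

**1. The loop reached 40 cmH₂O, so why is the question still open?**

Peak pressure alone does not expose the deficit. Starting volume probably matters, and lungs held at 3 cmH₂O can contain different amounts of air. Even a precise null from either existing reading cannot establish normal full-range compliance.

**2. How should the second batch be measured?**

Collect the usual readings first, as the mice will not survive what follows. Keeping anesthesia deep, supply pure oxygen and then block the airway, for roughly five minutes each. Raise pressure gradually to 40 cmH₂O and lower it to −10. Fit ΔV/ΔP to the descending limb at about 3–7 cmH₂O, identically for every mouse.

**3. What would a lower slope establish?**

It would show reduced full-range compliance. It would not prove remodeling, because fluid in the airspaces can also lower the slope.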